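What shows itself only under stress will be missing from measurements made in comfort. Mammary cells engineered with growth-promoting genes can form colonies in soft agar despite their protective p53 protein, provided that growth supplements never run short. Withhold those for three days and p53's restraint emerges, possibly because deprivation calls it into action.

Likewise, the mould Aspergillus niger seems unable to build its hard resting bodies on routine media. Scattered colonies on malt agar containing detergent build many, by an unknown route. Both routine tests sell a capacity short.

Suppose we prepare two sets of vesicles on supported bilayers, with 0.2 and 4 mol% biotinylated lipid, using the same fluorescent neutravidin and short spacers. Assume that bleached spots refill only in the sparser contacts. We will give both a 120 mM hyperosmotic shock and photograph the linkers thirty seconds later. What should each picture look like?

Bleaching is the comfortable measurement here. Blisters supply the hardship, as deprivation and detergent do, and bond movement is the overlooked capacity. Ignore that, and you will predict holes in the sparse patch but wrongly leave the dense one uniformly bright.

Both develop dark, linker-free holes. Stretching propels bonds so much more strongly than diffusion that even the packed layer yields without their breaking. What crowding changes, by slowing water and solute, is the pattern. Predict larger, widespread holes in the sparse contact and small, peripheral ones in the dense contact. Then verify that holes match lipid domes and that integrated linker signal is conserved.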